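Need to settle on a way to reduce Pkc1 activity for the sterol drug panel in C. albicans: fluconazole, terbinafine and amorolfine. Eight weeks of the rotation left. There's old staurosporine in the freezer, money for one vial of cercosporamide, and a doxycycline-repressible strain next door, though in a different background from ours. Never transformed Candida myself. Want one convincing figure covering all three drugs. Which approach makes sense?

Borrow the repressible strain for the main result, and confirm it with inhibitors in your own background. Buy the cercosporamide for fluconazole and amorolfine, but use staurosporine for terbinafine, where cercosporamide can give a false negative, possibly through an inactivating interaction between the compounds. The different background is fine as long as you compare the strain with its own parent, and agreement between genetic and chemical inhibition is what will make the figure convincing.

1. In week one, order the cercosporamide and collect both strains. Confirm that the only remaining PKC1 allele is the repressible one.

2. In week two, titrate doxycycline from about 0.1 to 20 µg/mL, including it in the overnight culture to deplete existing Pkc1. Choose the lowest dose that gives clear caspofungin hypersensitivity with reasonable growth. Doxycycline can itself enhance fluconazole, so always include the parent with and without it. Your staurosporine may have deteriorated, so titrate it from about 5 to 1,000 ng/mL and check that it enhances caspofungin. Borrow fresh stock if not.

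3. In weeks three and four, run twofold series of all three drugs, starting around 64 µg/mL for fluconazole and terbinafine and 16 for amorolfine. Use about 1,000 cells per well, one medium and matched DMSO, and read OD600 at 24 and 48 hours. Do three independent repeats.

4. In weeks five and six, run a small checkerboard for each pairing, checking that the inhibitor doesn't protect cells from the drug. Then test staurosporine with all three drugs and cercosporamide with fluconazole and amorolfine, each at one dose that barely affects growth alone. Use 100 µL wells and frozen single-use aliquots to stretch the vial.

5. Keep the last two weeks for repeats and the figure. I would show one growth heat map per drug, normalising each condition to its own antifungal-free control. Spot the wells onto drug-free YPD during each run, because losing Pkc1 may affect survival more than the MIC.

If the strain won't repress properly by week three, lead with the inhibitors and support them with a phospho-Mkc1 blot. Staurosporine hits many kinases, so the terbinafine result would then support a role for Pkc1 without proving it. I wouldn't build a new strain, as learning transformation and validating it could take the whole rotation.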